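Colony counts from rinsed roots are meant to rank bacteria as colonisers. However, clumping strains form thick films that shear off during rinsing, so the counts favour dispersed strains over some that actually grew very well.

Similarly, researchers map ligand binding by digesting a labelled membrane complex and collecting its peak from a centrifuge gradient. A labelled fragment can lag behind, perhaps freed by detergent, inflating the others' apparent contributions. In each case, handling selects what gets represented.

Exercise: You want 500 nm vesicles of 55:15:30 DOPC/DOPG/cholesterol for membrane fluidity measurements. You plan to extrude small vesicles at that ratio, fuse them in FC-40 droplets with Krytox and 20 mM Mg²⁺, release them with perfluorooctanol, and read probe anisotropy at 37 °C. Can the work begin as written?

Solution: The released vesicles resemble the rinsed root or collected peak, and the spent oil resembles the discarded liquid. Without cholesterol, this process retains DOPC only about a third as well as DOPG, probably because of loss into oil, and can more than double DOPG's share. Suspect enrichment here too. Cholesterol's share could move either way, so fluidity might be assigned to a mixture that was never tested.

Begin instead with a pilot. Measure all three lipids before fusion and after release by LC-MS with internal standards. Express each recovery relative to DOPG's, divide the target fractions by those values, and rescale to 100%. Because retention may vary with composition, bracket the calculated recipe and reanalyse the finished vesicles.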